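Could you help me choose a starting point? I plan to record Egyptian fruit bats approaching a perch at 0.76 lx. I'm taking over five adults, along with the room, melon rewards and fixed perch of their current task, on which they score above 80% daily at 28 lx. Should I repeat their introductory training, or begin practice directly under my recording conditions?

Beginning under final conditions can backfire when those conditions hide something that an animal has yet to learn. Naive Egyptian fruit bats started in near darkness may not learn where the perch is, probably because they get to know a room mainly by looking at it.

For that to happen, the location has to be unfamiliar. Your bats already know this perch in this room, and their daily scores in the light show it. Repeating the introduction would teach them nothing new.

Take your second option. Keep the layout, begin practice at 0.76 lx, and record once each bat scores 80% there on two consecutive days.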